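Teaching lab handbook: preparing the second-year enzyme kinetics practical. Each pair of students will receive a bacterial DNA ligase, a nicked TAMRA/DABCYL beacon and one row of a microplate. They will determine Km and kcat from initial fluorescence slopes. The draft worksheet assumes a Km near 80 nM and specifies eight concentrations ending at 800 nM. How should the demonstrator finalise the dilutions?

1. Try 100, 225, 300, 600 and 1,200 nM beforehand, beside nicked and sealed standards. Beacon signals can lag and slow from about 300 nM, lowering both fitted constants.
2. Keep the worksheet if the standards are linear and nothing lags or declines.
3. Otherwise, measure early product amounts by urea gel with quencher-free substrate. Only a matching decline supports teaching this as inhibition.
4. If gel rates hold, end the dilutions below the affected concentrations. Without time for checks, issue 10–225 nM and have students omit lagging traces and report apparent Michaelis–Menten constants.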